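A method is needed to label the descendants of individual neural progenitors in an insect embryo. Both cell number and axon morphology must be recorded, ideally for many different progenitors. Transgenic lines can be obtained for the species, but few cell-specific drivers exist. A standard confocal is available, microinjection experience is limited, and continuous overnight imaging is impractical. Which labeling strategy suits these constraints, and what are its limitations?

I would use sparse, heat-shock-induced recombination to switch on a heritable membrane label, then fix the embryos and image them when convenient. This samples many progenitors without injections, specific drivers or time-lapse imaging. Choose a multicolor reporter under a ubiquitous or broad neural promoter, and add a nuclear stain for counting.

In Drosophila, hs-FLP with MultiColor FlpOut and a broad GAL4 is a good starting point, as is Flybow with hs-mFlp5. Collect eggs for one hour at 25°C, and shock separate cohorts at 2.5 to 3.5 hours (stages 5 to 8) and 6 to 7 hours (stage 11). Flybow appears to recombine only once a neuroblast delaminates, so an early shock alone undersamples late-delaminating lineages. With other reporters, compare the cohorts to see whether you need both. Try shocks of 5, 10 and 20 minutes at 37°C, or start at 28 minutes for Flybow on sealed plates. Aim for a few well-separated clones per embryo. Fix at stage 16, before cuticle blocks antibodies, and stain for the reporter tags, with Fasciclin II as an axon landmark. Take stacks at 40x or 63x in 0.5 to 1 µm steps. Other species will need their own timing and temperature.

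The main limitations are these:

- Labeling is random, so you must identify lineages afterward by position, projections and markers. Expect to need hundreds of clones for broad coverage.
- Recombination can follow the first division even after an early shock, leaving first-born neurons and their axons unlabeled. Treat counts as minimums, and take early lineages from the early cohort.
- Neighboring clones can merge into one apparent family. Low density and multiple colors reduce this risk, and unshocked controls reveal leaky recombination.
- Reporter takes hours to accumulate, so young cells and fine axons may be faint even with antibodies.
- Fixed samples miss birth order and cells that have died, and neuron-specific drivers omit glia.

If you need complete lineages, or suitable recombinase lines are unavailable, DiI labeling of single progenitors gives excellent morphology, but takes considerable micromanipulation practice. Photoconversion is better for targeting a chosen progenitor over a short period, although the signal dilutes and axons are often dim.

Start with one recognizable lineage and check its cell count and projections against dye-labeled reference clones before scaling up.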